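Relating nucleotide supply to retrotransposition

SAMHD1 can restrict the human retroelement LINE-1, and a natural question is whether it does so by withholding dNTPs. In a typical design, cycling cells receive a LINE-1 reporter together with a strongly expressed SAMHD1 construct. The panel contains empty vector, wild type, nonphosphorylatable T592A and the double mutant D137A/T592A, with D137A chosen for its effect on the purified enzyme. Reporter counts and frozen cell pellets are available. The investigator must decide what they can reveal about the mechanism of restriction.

An overexpressed regulatory mutant of SAMHD1 can lower cellular dNTPs even when its purified form appears inactive. The allosteric substitution D137A is expected to leave pools intermediate between vector and wild type. If adding it abolishes restriction, one therefore cannot conclude that hydrolysis was abolished too.

The essential remedy is to place a catalytic substitution, such as D207N, in the same T592A background and express it at a matching level. Measure pools for every construct and calculate, nucleotide by nucleotide, R = (vector − mutant) / (vector − wild type), with uncertainty drawn from independent transfections. The catalytic control should lie near zero. A double mutant reliably above zero still depletes dNTPs, although R does not give its catalytic rate.

Only then should pools be set beside reporter counts, as two separate measurements. They need not agree, since T592 variants can have similar pools yet restrict differently.

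Support for partial depletion is limited and is not uniform across laboratories. Verify it under the conditions of the reporter assay before proposing a mechanism.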